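Hydroxyurea is used to pause stem-cell division in cultured liver flukes, so that researchers can see which genes fall silent and then return. After a long, strong treatment, however, dividing cells remain scarce days after washout, possibly because they have died. Real stem-cell genes can then fail the test.

A protein fragment used to study nerve regrowth sets a similar trap. It dislodges a scaffold protein inside cultured neurons, but over several days it also reduces survival. Dying neurons grow no axons and inflate the apparent block. Both tools can disable the cells whose performance is being scored.

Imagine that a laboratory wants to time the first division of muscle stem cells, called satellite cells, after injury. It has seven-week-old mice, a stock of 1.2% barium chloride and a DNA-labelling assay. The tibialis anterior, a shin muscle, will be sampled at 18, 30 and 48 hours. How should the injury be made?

The injury is the tool here, and satellite cells are the performers. Flooding the muscle for thorough coverage risks making them seem slower than they are.

Experience with this muscle supplies the quantities. A 50 µL injection destroys most satellite cells within 18 hours and delays division compared with 10 µL, which still costs about half. Unlike in the flukes, proliferation catches up within days, concealing the early harm.

The laboratory should therefore inject 10 µL along the muscle's length with a microsyringe. It should count survivors against uninjured controls at 18 and 48 hours, and check several levels of the muscle for missed patches.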